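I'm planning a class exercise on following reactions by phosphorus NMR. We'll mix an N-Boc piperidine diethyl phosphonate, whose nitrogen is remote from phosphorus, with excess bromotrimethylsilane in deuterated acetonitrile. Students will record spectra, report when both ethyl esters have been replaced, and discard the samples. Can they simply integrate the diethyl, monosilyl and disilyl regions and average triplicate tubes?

**Best answer**

A reactive mixture with a second available site can generate unexpected species and confuse assignments. In fatty-chain analysis, for example, derivatising a double bond next to an acetate can make one compound appear as two isomers.

Your reaction releases ethyl bromide, which may well ethylate the amine as Boc departs, even without base. For preparative work, you would include 3-mercaptopropyl silica and triethylamine. But that side reaction misleads only when the nitrogen's identity matters, and you are counting substitutions at phosphorus. Each silylation moves the signal by roughly ten ppm, whereas remote N-ethylation leaves it in the same region.

Run the tubes as planned. Integrate each whole region, find when only disilyl ester remains, and average the three times.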